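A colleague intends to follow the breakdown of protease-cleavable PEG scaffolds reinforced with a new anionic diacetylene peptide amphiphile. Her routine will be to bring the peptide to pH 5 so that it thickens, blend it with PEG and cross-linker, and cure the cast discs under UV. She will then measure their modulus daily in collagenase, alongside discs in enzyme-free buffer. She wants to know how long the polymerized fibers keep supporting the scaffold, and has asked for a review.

The step to change is the acidification. Thickening does not tell her how well the tails will react. There is a glutamate-bearing diacetylene amphiphile that polymerizes less at pH 5 than at pH 7, and whose irradiated PEG composites reach only about half the stiffness at the lower pH. If hers behaves similarly, she would be digesting a scaffold that was poorly reinforced from the start.

Because her sequence is new, she should prepare it at 5 mM at pH 5, 7 and 9, with another pH 7 sample containing any salt she needs. Each gets the same 15-minute UV exposure. She should compare the increase in integrated absorbance from 400 to 700 nm, repeating with all samples equally diluted if any looks cloudy. Promising conditions then go into her actual PEG matrix for modulus readings before and after UV.

The enzyme-free discs should stay, since such composites can soften considerably in buffer alone. She should plan on adjusting every component to pH 7 before mixing, and switch only if these checks support another condition.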